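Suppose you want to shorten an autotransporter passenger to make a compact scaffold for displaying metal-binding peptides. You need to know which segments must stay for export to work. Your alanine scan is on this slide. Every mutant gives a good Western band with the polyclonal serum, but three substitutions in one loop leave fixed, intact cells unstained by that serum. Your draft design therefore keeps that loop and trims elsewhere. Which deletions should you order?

A serum sees denatured protein on a blot, but on cells it sees only the epitopes accessible in the folded, fixed protein. Those may be few, and one substitution can apparently rearrange the fold enough to hide them all. Your loop might therefore matter for staining and have no role in export. We don't know how often this happens, so test before ordering.

Give intact, unfixed cells proteinase K, starting with 20 µg/mL and 10^9 cells/mL at 37°C. Time it so that wild-type passenger disappears while a protease-sensitive periplasmic protein survives. Stop the reaction and blot beside untreated cells with your usual serum. If the mutant band disappears, that passenger was outside. Back this up by staining a tag placed far from the loop, checking expression and including untagged and export-defective controls.

Count a position as needed for export only if its mutant is expressed, is digested only after permeabilization, and shows no surface tag or release. If all three get out, put the loop back among your candidate deletions.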